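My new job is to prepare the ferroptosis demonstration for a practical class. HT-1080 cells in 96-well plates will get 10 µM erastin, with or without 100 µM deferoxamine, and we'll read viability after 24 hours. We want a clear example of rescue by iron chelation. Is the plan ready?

I notice that the protective agent has to get into cells, and slow entry can make a susceptible process seem resistant. A reagent aimed at a transporter's inner face can similarly inhibit weakly just because little crosses the membrane.

That probably explains why deferoxamine can miss cells killed by abrupt, light-driven GPX4 degradation. Results vary among labs, so with that trigger I'd check using permeable 2,2′-bipyridyl.

But the concern belongs chiefly to acute triggers. Erastin works gradually, cutting cystine uptake so that glutathione runs down over hours, and deferoxamine rescue of erastin-treated HT-1080 cells is textbook ferroptosis. I'll keep the protocol: add both compounds together, include the usual vehicle wells, and read at 24 hours.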